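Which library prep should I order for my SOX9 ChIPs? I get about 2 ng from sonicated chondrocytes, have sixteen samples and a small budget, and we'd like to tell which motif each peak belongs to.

Order the NEBNext Ultra II DNA Library Prep Kit in the 24-reaction size, plus indexes for sixteen samples and their inputs, preferably unique dual ones. It handles 2 ng comfortably and leaves eight reactions for inputs and repeats. Avoid the FS version, since your DNA is already fragmented, and check whether your order includes SPRI beads. One pooled input per condition is a reasonable economy.

Dilute the adapter 25-fold to limit dimers, skip size selection to preserve complexity, and use the manual's cleanups at about 0.9×. Start with 10 to 12 PCR cycles, trying one ChIP and one input before committing the rest. If you see an adapter dimer peak at roughly 125 to 150 bp, repeat the final cleanup. Sequence 20 to 30 million read pairs per ChIP, for which 50-base reads are enough.

Assigning motifs depends more on enrichment and fragment size than on which ligation kit you use. With chromatin sheared to 150 to 300 bp, strong summits usually land within about 50 bp of the bound site. Call summits with MACS3, check central motif enrichment with CentriMo and scan with FIMO. Search for both single SOX sites and the inverted pairs, spaced about four bases apart, that SOX9 favours in chondrocytes. Some peaks will have no convincing motif because binding is indirect, and closely spaced motifs will remain ambiguous.

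If separating those neighbouring motifs is essential, ChIP-exo or ChIP-nexus is better, but both need fresh IPs, usually more cells and some optimisation, because the digestion happens on the beads. For purified DNA that often falls well below 1 ng, Takara's ThruPLEX DNA-Seq is a good alternative, as its single-tube workflow limits losses.

ChIPmentation, which tagments bead-bound chromatin, can be cheaper for future batches where enriched regions suffice, but I'd keep to ligation for assigning motifs. Ligated sonication ends bracket the site, with forward reads starting on its left and reverse reads on its right. Tagmentation can mix the strands and favour longer fragments, blurring the position. How much this would affect SOX9 is uncertain, so compare summit-to-motif distances from both preps on one sample before switching.

Before spending anything on libraries, check enrichment by qPCR at the Col2a1 intron 1 enhancer against a negative region, since no kit will rescue a weak IP.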